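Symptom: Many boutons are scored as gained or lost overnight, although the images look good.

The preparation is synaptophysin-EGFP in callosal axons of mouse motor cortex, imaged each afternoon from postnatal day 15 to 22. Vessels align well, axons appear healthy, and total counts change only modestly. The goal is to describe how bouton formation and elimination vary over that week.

The usual first remedies are to raise the minimum punctum size or enlarge the search radius. Neither restores identity. Developing puncta move, split and merge within minutes, and you should expect roughly one large punctum in ten to move in a five-minute period. A relocation registers as a loss and a gain, while a generous radius picks up neighbors. Younger puncta travel farther, which can also create an apparent developmental fall in turnover.

Stop pairing puncta between afternoons, and reprocess the series as follows.

1. Locate the same volume from blood vessel shadows.
2. Remove sessions where bone intrudes or mean punctum intensity shifts, since detectability affects counts.
3. Count in 3D using constant settings, starting with apparent diameters of 0.5–5 µm.
4. Obtain D = count/volume and net percentage change = 100 × (D₂ − D₁)/D₁. Use three-day bins if needed.
5. Inspect each field's curve before pooling, and group fields by animal. Steady density can include equal formation and elimination.

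Collect separate recordings for individual behavior.

1. Image every 30 seconds for up to 30 minutes at each age, and track in 3D.
2. Begin with a movement threshold of 0.1 µm/s, verifying that it clears stationary jitter.
3. Separate small from large puncta with a Gaussian mixture fitted to diameters, and give each class's moving fraction over a fixed window.
4. For movers, give speed, along with path length and net displacement each divided by recording duration.
5. Express splitting and merging separately as 100 × events/(puncta × minutes).

Support for this guidance is narrow, and the daily error has not been quantified. Return to overnight matching only if your recordings show negligible travel outside the search radius. Without a postsynaptic marker, avoid calling the moving puncta synapses.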